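**When growth changes the sample**

Between the third and seventh days after infection, dividing T cells can lose much of their integrated HIV reporter DNA. Cells that express viral genes are probably outgrown, while silent copies persist. A late count can therefore hide the effect of an integration inhibitor that also silences the virus.

Gene-edited cultures can drift too. After delivery with polyethylenimine, the edited fraction may fall although the edit is permanent and harmless. The edited cells probably took up the most toxic reagent and lag behind. In both cases, the least burdened cells come to dominate the sample.

**Worked case**

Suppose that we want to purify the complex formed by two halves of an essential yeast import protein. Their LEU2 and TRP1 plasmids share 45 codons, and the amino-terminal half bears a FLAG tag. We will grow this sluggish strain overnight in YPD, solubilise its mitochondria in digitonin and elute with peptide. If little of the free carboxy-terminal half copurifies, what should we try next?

A milder detergent is tempting, but the material comes from a disadvantaged population that has had time to be replaced by fitter variants. The split corresponds to viral expression or reagent toxicity, and the winners would be cells with a rebuilt gene, probably formed by recombination across the overlap. They could make tagged, intact protein and abandon the second plasmid. Recovery of the free half would fall, falsely suggesting weak association.

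Unlike delivery toxicity, this burden cannot be softened without changing the object of study, and even the overlap may be needed for stable expression. The remedy is to require both markers continuously, since viability requires only function. One unselected night can restore full-length protein, whereas unbroken selection can hold it below detection. Restart from an early stock, using synthetic glucose medium without leucine and tryptophan for every plate and flask. Increase the volume if yield is low. Blot the input for both halves beside a full-length control, and repeat the purification only with material free of intact protein.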